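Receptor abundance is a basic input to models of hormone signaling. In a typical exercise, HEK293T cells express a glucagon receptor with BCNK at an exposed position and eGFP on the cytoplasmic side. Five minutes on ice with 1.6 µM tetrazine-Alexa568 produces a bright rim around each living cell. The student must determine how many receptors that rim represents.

Most people first calculate the yield from solution kinetics. On cells, however, a 1-2 minute burst subsides into slow labeling, leaving roughly 20% tagged. More time, warmth or dye helps only modestly, and more dye can damage cells.

Measure the fraction instead. Calibrate the brightness B of eGFP and BCNK-reacted dye by fluorescence correlation spectroscopy at your imaging settings. For each, calculate N = mean membrane counts / (pixel dwell time × B). Receptors number N(eGFP)/0.8, and N(dye) divided by this gives the yield. Results differ among laboratories, so check yours.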